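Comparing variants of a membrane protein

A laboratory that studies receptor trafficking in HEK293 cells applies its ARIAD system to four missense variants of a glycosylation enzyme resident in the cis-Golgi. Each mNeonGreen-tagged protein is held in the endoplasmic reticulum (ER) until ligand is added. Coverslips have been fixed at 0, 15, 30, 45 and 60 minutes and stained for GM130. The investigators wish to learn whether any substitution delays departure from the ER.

A compartment can report export only if the cargo collects there. Some cargo fails this requirement. Released GluN1/GluN2A receptors, unlike GluN1/GluN3A, can appear on the HEK293 surface within an hour with no measurable concentration in the GM130 region, and their variants are best compared by surface staining at that time.

The present protein is a Golgi resident. It stays in the marked compartment after arriving, so conventional colocalization is the appropriate measurement.

Outline each cell and threshold the GM130 channel to make a mask. Subtract background from the green channel, then divide mean intensity within the mask by mean intensity in the remaining cell area. Plot this ratio against time for each construct, using independent transfections and identical imaging settings. A later or shallower climb than wild type indicates impaired delivery, consistent with slower ER exit.

Reports differ on which cargoes visibly accumulate, so inspect the wild-type curve before interpreting the variants. A clear increase after ligand addition establishes that the assay works for this construct.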